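When can a procedure be trusted to have caught everything? Consider the crab organs that store a molting hormone. The hormone is concentrated in small regions that are easily lost in dissection, particularly when molting makes the tissue fragile. Their loss resembles hormone release, while an evenly spread control peptide looks reassuringly normal.

Or consider heart attack statistics drawn from inpatient files. Where deaths in the emergency department are billed as outpatient visits, a few of the gravest cases go missing, and mortality looks too low. In each example, a modest but distinctive portion escapes collection and distorts the calculation.

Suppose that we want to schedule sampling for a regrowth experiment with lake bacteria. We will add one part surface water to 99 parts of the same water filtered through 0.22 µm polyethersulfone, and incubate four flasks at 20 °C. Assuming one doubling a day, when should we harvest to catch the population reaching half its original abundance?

The schedule depends on a capture step being complete, although capture varies with a trait of the things captured. The membrane stands where the dissection and the billing office stood, and tiny cells are the portion missed. Unlike lost tissue, they remain in the experiment and may reproduce, so we risk harvesting late.

In coastal seawater, about a tenth of prokaryotes pass 0.22 µm, with 9-15% passing polyethersulfone. They are smaller than those retained and differ in taxonomic composition. For a lake, this is only grounds for suspicion, but the stakes are easily calculated. A start of 1% needs about 5.6 days to reach 50%. With a tenth passing, the start is 0.01 + 0.99 × 0.10, or about 11%, and it needs only 2.2 days if all cells grow alike.

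Before fixing dates, count whole lake water and filtrate by flow cytometry, including dim cells, using the intended membrane and volume. Incubate filtrate alone, count every flask at time zero, and schedule from those counts.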